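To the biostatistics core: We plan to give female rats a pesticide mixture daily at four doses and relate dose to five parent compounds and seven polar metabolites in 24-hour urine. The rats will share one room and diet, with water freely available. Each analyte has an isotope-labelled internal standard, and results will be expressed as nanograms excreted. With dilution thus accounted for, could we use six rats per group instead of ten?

Reply: Matrix effects are the usual concern with urine, but your labelled standards should largely cover them. My hesitation is that the saving rests on correcting a variable that your design already holds fairly steady. A correction is itself a measurement. When there is little variation left for it to remove, it can contribute more error than it takes away.

Common housing and full-day collection probably even out much of the dilution. Multiplying by volume leaves differences in absorption, metabolism and recovery in place, and adds error from urine that never reaches the tube. You would be cutting animals on the strength of precision you may never get, and could miss real differences between doses.

In rats kept this way, converting concentration to amount can weaken the dose relationship for most of a mixed panel, especially the parent compounds. The evidence is limited, but expect even polar metabolites to gain only a few hundredths in R², or to lose.

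Please size the groups from the variance of concentration, with no discount for the conversion. Record volumes anyway, and check whether they change with dose. For each analyte, fit both measures against dose in the same rats, then bootstrap rats within dose groups to get an interval for the R² difference. Report concentration as the dose marker unless that interval shows a convincing gain.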